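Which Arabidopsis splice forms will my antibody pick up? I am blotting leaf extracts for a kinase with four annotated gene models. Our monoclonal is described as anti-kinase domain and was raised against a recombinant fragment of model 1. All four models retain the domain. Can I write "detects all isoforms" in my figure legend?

First get the exact boundaries of that fragment. If it extends into alternatively spliced sequence, the antibody could bind there and miss forms with an intact kinase domain. Translate the four models, collapse any that encode the same protein, and compare each with the fragment from end to end, watching for partly shared tails. If every protein contains the whole fragment, expect all to react. Otherwise, test tagged versions of the partial matches on a two-color blot with your monoclonal and an anti-tag antibody from another species. Claim those only where the signals coincide.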